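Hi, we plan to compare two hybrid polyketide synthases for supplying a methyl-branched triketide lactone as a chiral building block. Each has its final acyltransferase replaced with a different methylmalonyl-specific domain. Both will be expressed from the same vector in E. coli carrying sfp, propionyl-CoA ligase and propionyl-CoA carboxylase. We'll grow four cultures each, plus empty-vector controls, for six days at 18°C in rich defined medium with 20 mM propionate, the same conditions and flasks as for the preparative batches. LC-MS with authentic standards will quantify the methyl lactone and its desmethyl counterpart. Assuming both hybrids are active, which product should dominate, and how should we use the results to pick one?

The final acyltransferase selects the last extender unit, so methylmalonyl-CoA should give me the methyl lactone and malonyl-CoA the desmethyl one. In expecting the methyl product, I am assuming that the transplanted domains keep their specificity, that the cells supply their substrate, and that the rest of the module processes the branched intermediate.

Supply looks like my weakest assumption. E. coli always makes malonyl-CoA, whereas methylmalonyl-CoA depends on the added pathway. If the carboxylase were poorly biotinylated or faded over six days, a starved synthase might accept malonyl-CoA often enough for desmethyl product to accumulate. But the strain has both the ligase and the carboxylase, which makes the required 2S isomer, and E. coli makes and attaches its own biotin. The 20 mM propionate is also ample for typical triketide titres. Methylmalonyl-specific domains generally discriminate strongly against malonyl-CoA, so I would expect a shortage to lower the titre well before it reversed the product ratio.

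Could the swaps themselves reverse it? Specificity resides mainly in the transplanted domain's active site. Poor junctions or slow handling of the branched intermediate would chiefly reduce turnover, which is one of the differences I want this comparison to capture. The domains that set stereochemistry are unchanged, so I have no particular reason to expect a different configuration.

One hybrid might win simply through better expression or better tolerance of the available precursor pool. That would matter if I wanted intrinsic specificity, but I want material, and the test uses the same medium, temperature, duration and flasks as production. Any such advantage should carry over. Authentic standards account for unequal ionization, empty-vector cultures reveal background, and four replicates should resolve a practically useful difference.

I expect the methyl lactone to dominate with both hybrids, and I see little risk of a misleading choice even if that prediction fails, since both products are measured directly. I would go ahead as planned and pick the higher absolute methyl lactone titre, using the lower desmethyl fraction to decide if the titres are comparable.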